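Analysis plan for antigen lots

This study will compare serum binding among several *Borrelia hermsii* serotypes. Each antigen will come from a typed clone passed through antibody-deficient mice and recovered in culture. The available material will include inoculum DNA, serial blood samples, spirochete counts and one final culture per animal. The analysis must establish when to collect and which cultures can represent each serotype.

Collection will take place as early as yield permits. Scheduling by yield alone would be inadequate because vmp switching continues without antibody selection, and most cultures are expected to contain both founder and variants by day 10.

A pilot will type serial samples beginning on day 3. That starting point is provisional, since it rests on limited observations in immunocompetent mice. We will adopt the earliest day that provides enough acceptably pure material, and we will minimize subsequent outgrowth.

Each culture's expression locus will be amplified separately and run, cut and uncut, beside the inoculum product. We will flag extra fragments that partial digestion cannot explain, as well as overlapping sequence peaks, even when the founder is the best match. Deep sequencing will settle doubtful cases.

Only cultures meeting a purity limit set beforehand for the binding assay will be pooled, and their protein will be confirmed by immunoblot. If few qualify, we will move collection forward or reclone by limiting dilution and type again.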